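In at least one line of mouse 3T3-L1 adipocytes expressing tagged GLUT4, the reporter largely misses siRNA effects on insulin-stimulated surface GLUT4 seen in parental cells. Its responses are generally weaker and barely track the endogenous ones, at both submaximal and maximal insulin. Yet this reporter passes the usual checks: it only about doubles total GLUT4, fractionates like the endogenous protein, and is no less sensitive to acute Akt inhibition. Trusting those checks, and blaming a negative on residual protein or redundancy, risks discarding a real regulator.

Weaker knockdown is an unlikely explanation, since surface transferrin receptor responds about equally in both lines. Extra GLUT4 might make trafficking resistant to knockdown, but this is unproven. Alternatively, the assays may measure different things. Endogenous surface staining can fall when a knockdown lowers GLUT4 protein, whereas a reporter driven by a non-native promoter and read as surface/total would hide that loss.

By default, score knockdowns on endogenous GLUT4 in parental cells. Serum-starve for 2 h in bicarbonate-buffered medium, then give 0, 0.5 or 100 nM insulin for 20 min. Stain live cells with the surface GLUT4 antibody LM048 at 10 µg/ml for 2 h at 4°C, fix in 4% paraformaldehyde, and add a fluorescent anti-human secondary antibody. This detects most known regulators but misses some, including Akt1/2. The signal also reflects GLUT4 abundance and possibly conformation, so measure total GLUT4 before calling a hit a trafficking defect.

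The reporter is not always the weaker readout: Akt1/2 knockdown affects it more at submaximal insulin. Whether the gap extends to other reporters, human adipocytes or muscle is unproven, so check before relying on a reporter there too. In human SGBS adipocytes, the antibody LM052 stains better than LM048. Both reportedly fail to label endogenous GLUT4 in L6 and C2C12 myotubes, so important negatives in those cells need an independent assay.

To check your reporter, give parental and reporter cells non-targeting, Rab10 or Trarg1 siRNA on one plate, with and without 100 nM insulin, and repeat three times. Compare surface/total ratios, using endogenous GLUT4 in parental cells and the tags in reporter cells. Co-stain surface transferrin receptor, and sort out transfection first if its responses differ between lines. If the endogenous ratio falls and the reporter's falls as much, use the reporter provisionally for trafficking and retest important negatives in parental cells. Otherwise, distrust its negatives and screen in parental cells.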